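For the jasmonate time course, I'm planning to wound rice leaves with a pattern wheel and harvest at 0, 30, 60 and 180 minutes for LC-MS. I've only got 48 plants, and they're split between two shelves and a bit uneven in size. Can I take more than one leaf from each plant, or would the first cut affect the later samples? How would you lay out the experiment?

Use each plant once. Both wheel wounding and cutting can change jasmonates in other leaves within minutes, so later samples wouldn't be independent. You can pool two leaves harvested together, but they count as one replicate.

1. Use seven groups of six plants: unwounded at time zero, plus wounded and unwounded at 30, 60 and 180 minutes. That leaves six for practice, extraction tests or losses.
2. Form three blocks of seven similarly sized plants on each shelf, and randomly assign one plant per block to each group.
3. Arrange the plants several days ahead, since handling can raise jasmonates.
4. Wound the youngest fully expanded leaf with one pass on each side of the midrib. Stagger the starts to keep harvests within about two hours, limiting time-of-day effects.
5. Cut the same segment from each leaf, aiming for 50 to 100 mg, and freeze it in liquid nitrogen within seconds. Store at −80°C, weigh frozen and add labelled JA and JA-Ile standards at extraction.
6. Randomise extraction and injection order, and analyse log concentrations with treatment, time, their interaction and block.

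If your plants are very variable, four groups of twelve, using only time zero as the control, would give a tighter curve, but wouldn't separate wounding from background drift.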